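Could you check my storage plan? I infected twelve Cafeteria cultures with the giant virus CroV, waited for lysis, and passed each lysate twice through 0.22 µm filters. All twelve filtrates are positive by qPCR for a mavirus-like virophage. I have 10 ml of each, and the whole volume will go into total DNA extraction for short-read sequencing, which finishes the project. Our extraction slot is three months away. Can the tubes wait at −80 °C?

Such filtrates arise when virophages multiply alongside CroV and escape from dying cells, each particle carrying a DNA genome. Freezing reportedly destroys their infectivity. When live virophage is needed later, you therefore let it integrate, without CroV, into a host lacking inducible virophages, and freeze cloned carriers for later induction.

Your samples, however, are going entirely into DNA extraction, and sequencing does not require infectious particles. Go ahead and freeze them at −80 °C. Leave room in the tubes for expansion, thaw them once, and extract all twelve the same way.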